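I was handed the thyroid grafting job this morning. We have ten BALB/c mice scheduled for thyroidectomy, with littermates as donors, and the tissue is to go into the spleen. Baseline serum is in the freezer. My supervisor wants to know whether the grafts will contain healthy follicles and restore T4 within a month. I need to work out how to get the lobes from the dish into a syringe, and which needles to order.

The usual move would be to mince to 0.2–0.3 mm so that oxygen reaches every cell, but at the fine end of that range I could lose the whole graft. Blood supply returns in about two days in the spleen, so torn follicles and capillaries probably matter more than a starved center.

If cutting damages a layer of depth t on a piece of width d, the intact fraction is about (1 − 2t/d)³. Guessing 0.05 mm for t, I keep 13% at 0.2 mm and 63% at 0.7 mm. That explanation is untested, but it fits the better survival of larger pieces.

So I will cut each lobe in three, trim to 0.7 mm, and suspend 1.5 mg in 75–100 µL of 0.75% hyaluronic acid. I need 20G needles. Their bore is only about 0.6 mm, but thyroid squeezes through, so I must resist trimming further. If there is bleeding, my fallback is 0.5 mm through 23G.

Other labs have had mixed outcomes, so I will check pilot sections for colloid and intact epithelium at four weeks.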